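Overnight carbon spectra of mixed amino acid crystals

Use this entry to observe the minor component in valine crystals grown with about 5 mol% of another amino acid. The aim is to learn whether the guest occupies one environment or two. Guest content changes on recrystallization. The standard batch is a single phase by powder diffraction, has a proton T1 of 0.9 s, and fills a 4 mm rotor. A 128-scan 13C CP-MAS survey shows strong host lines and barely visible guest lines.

1. Set the recycle delay to about 1.2 s and run the powder as supplied. This is 1.3 × T1, which gives the best sensitivity per hour. Dry ball-milling with CuCl2 is useful when a proton T1 of hundreds or thousands of seconds prevents signal averaging. At 0.9 s, these crystals already relax about as fast as that treatment could be expected to make them, so it would only put the sample at risk.
2. Confirm that the contact and decoupling times respect the probe's duty-cycle limit. Lengthen the delay if necessary, because rapid pulsing can overheat the probe and sample.
3. Optimize cross-polarization on the host lines, since they appear within a few scans.
4. Acquire about 40,000 scans, which takes roughly 14 hours. Signal-to-noise grows with the square root of the scan count, so expect about eighteen times that of the survey.
5. Save the data in blocks and fit each half separately. A real second guest environment should appear in both halves.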